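**Approving a mutant for scale-up**

Removing one function often disturbs another that relies on the same parts, and the combined damage is then put down to the first.

A tidy deletion of a bacterial gene, for example, can be unrecoverable when essential genes follow it on the same transcript. The gene looks vital even though it can be removed another way. Possibly the deletion takes out a promoter or destabilises the message that its neighbours need.

Similarly, a mutation used to separate paired BRAF kinase molecules also loosens their hold on some inhibitors, probably by influencing the drug pocket's shape. When a drug's effect fades, pairing gets more credit than it has earned.

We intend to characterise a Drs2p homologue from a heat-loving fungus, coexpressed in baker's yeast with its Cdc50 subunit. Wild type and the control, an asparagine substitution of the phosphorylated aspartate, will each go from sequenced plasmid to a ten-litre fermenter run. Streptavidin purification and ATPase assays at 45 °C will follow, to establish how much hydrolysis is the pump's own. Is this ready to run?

The plan never tests what its one alteration is supposed to spare. Where the geneticist presumes normal neighbours and the pharmacologist normal drug binding, we presume normal production of two subunits. If that fails, we waste a fermenter run, and any ATPase that copurifies with the complex drops out of the control and gets counted as pump.

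Baker's yeast Drs2p–Cdc50p has exactly this weakness: D560N leaves both subunits poorly expressed, though the reason is unsettled. The dephosphorylation mutant E342Q gives wild-type yields and makes the better control. The homologue needs checking first:

1. Add the glutamate-to-glutamine mutant corresponding to E342Q.
2. Grow all three versions in small cultures, and blot equal membrane protein for both subunits.
3. Purify each, and load equal culture equivalents beside a wild-type dilution series. Loading equal ATPase would hide a shortfall.
4. Divide ten litres by each mutant's relative yield to find the volume required.
5. Book the fermenter for the glutamine mutant if it has normal yield and no lipid-stimulated activity.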